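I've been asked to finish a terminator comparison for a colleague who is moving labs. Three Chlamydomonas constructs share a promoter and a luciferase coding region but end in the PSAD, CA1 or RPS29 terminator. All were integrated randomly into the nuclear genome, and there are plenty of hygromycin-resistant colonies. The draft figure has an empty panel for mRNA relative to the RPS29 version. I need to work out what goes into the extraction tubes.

What matters most is how many colonies express at all. That can run from under 5% to about 80%, and terminators can shift it. I can model a bulk pool's signal as f × m + b, with f the fraction expressing, m their mean level and b background. With small f, background can flatten RT-qPCR ratios while the luciferase assay still shows a difference. Pooling more colonies won't raise f, so I'll screen first.

1. I'll pick 160 colonies at random per terminator into 200 µL TAP in 96-well plates and grow them for three days.
2. I'll read luciferase, subtract the untransformed parent's signal, divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm), and record the fraction above background.
3. If most express for all three, enrichment may be unnecessary. If few do, I'll keep each construct's top five. Five positives take about 5/f picks, so a shortfall in any set means enlarging all three screens equally.
4. I'll expand those clones separately and assay them again, since expression can fade quickly.
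5. I'll combine equal cell numbers per construct and prepare DNase-treated RNA, repeating from independent transformations for biological replicates.
6. I'll subtract reference Cq from transgene Cq to get ΔCq, subtract the RPS29 construct's ΔCq to get ΔΔCq, and plot 2^(−ΔΔCq).
7. I'll scrape together each construct's leftover colonies, grow them overnight, and read their luciferase.

The legend must say that the mRNA panel compares top expressers. Fractions expressing and unselected activities get their own panels. My screen will also overlook clones that make RNA but no working enzyme.

Support for the pooling warning is limited, its cause is untested, and other labs' results are mixed, so 160 and five are provisional. I'll verify that amplification comes well before the parental and no-reverse-transcriptase controls and that brighter cultures contain more transcript.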